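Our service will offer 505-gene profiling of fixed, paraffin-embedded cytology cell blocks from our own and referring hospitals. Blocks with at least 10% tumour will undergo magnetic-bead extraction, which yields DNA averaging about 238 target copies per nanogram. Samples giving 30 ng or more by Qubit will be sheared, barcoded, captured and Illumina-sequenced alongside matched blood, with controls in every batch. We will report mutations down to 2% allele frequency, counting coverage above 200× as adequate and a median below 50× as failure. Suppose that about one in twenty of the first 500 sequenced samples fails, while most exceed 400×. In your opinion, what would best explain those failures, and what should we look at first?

The 30 ng threshold is a natural suspect, so it helps to count molecules. At 238 copies per nanogram, it supplies about 7,100 copies of each target. If roughly 10–30% survive library preparation and capture, that supports about 700–2,100× unique coverage. Falling below 50× would require recovery under 0.7%. Ordinary DNA at your minimum input therefore has more than a tenfold margin, and raising the threshold to 50 ng would add only 1.7-fold.

That average can conceal a few badly damaged samples, however. Qubit measures double-stranded DNA mass, including fragments too short or chemically damaged to form useful libraries. Cell blocks vary in collection fluid, fixative, fixation time and age, particularly between hospitals. Prolonged or unbuffered formalin fixation and acidic treatments can reduce usable DNA by the tenfold or more needed here. With most samples exceeding 400×, a small group of such blocks fits better than a generally inadequate input.

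A capture or pooling fault could also cause low depth, but it should show up as batch clustering, affected controls or blood samples, or few reads with little duplication. It is less likely if those are normal. Low tumour content would reduce mutation sensitivity without lowering coverage.

The likeliest explanation is poor DNA quality from the preparation or storage of particular blocks, probably concentrated in certain referring laboratories. I would first compare failure rates by originating hospital, fixation protocol and block age, then examine fragment size, amplifiable copies, library yield and duplication in the roughly 25 failures against successful samples of similar input. Short inserts and heavy duplication despite adequate reads would support this explanation. Keep the 30 ng threshold unless failures still track input after accounting for quality, and direct your effort towards the sources of damaged blocks.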